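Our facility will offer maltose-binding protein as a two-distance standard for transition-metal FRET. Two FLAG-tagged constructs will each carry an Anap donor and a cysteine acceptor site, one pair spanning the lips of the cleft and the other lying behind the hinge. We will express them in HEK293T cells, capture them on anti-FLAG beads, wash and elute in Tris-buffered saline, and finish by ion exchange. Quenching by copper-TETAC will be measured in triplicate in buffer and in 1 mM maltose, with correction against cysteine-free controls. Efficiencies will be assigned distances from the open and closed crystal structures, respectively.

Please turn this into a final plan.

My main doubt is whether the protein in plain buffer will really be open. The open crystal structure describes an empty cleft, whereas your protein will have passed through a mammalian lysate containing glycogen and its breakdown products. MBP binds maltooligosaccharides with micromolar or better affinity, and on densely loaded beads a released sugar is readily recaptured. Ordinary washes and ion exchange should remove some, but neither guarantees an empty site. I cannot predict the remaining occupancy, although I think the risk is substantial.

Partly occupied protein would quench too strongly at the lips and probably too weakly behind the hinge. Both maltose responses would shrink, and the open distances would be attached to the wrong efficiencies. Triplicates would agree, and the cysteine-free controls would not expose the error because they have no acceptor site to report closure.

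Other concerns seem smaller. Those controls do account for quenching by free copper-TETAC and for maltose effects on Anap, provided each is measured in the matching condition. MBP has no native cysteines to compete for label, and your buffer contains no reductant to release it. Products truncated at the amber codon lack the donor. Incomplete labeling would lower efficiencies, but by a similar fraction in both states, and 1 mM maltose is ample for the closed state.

Any remedy has to work without my knowing what the ligand is. Would it still succeed if the passenger were a large glycogen fragment? Dialysis might not, because a polymer could stay inside the bag and keep rebinding. Unchanging readings could then mean either an empty cleft or a persistently occupied one. Weakening the pocket should favor release during purification whatever the ligand's size.

I would therefore replace a sugar-stacking tryptophan, such as Trp340, with alanine in both constructs and their cysteine-free controls, keeping the expression and purification as proposed. This will also weaken maltose binding by an amount that must be measured, so 1 mM can no longer be assumed to saturate. Titrate each labeled mutant and use at least thirty times its fitted Kd, giving about 97% occupancy, for the closed-state triplicates. Assign the crystal distances only if maltose increases quenching across the lips and decreases it behind the hinge, both by roughly the predicted amounts.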